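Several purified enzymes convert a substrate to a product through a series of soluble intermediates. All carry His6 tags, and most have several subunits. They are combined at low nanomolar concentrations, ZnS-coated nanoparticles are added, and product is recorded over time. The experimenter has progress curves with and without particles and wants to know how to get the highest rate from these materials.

Start with what shapes the curve. Without channeling, intermediates must accumulate in solution, giving a lag τ = Σ Km,j/(Vj − v0). Here v0 is the first enzyme's rate, and Km,j and Vj are each downstream enzyme's Michaelis constant and maximum rate, with every Vj above v0.

Multimers carry several tags, so they bridge particles into clusters where intermediates can be consumed before escaping. Because binding is fast and tight, enzymes probably stay where they land. Arrival order should therefore determine their neighbors, which premixing leaves to chance.

It follows that you should start with buffer and particles, then add the enzymes in pathway order, mixing gently and waiting 10 minutes after each. Expect more flux than with premixing, and the least with reverse order.

Later arrivals also need room. For N enzymes, prepare another version with 1/N of the particles added before each enzyme, keeping 10 minutes between additions. On quantum dots, this raises flux further.

The inferred arrangement is unconfirmed, and laboratories report mixed results. Test both versions against premixed and particle-free controls in triplicate, unshaken, with equal enzyme concentrations and final incubations. Keep the fastest.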